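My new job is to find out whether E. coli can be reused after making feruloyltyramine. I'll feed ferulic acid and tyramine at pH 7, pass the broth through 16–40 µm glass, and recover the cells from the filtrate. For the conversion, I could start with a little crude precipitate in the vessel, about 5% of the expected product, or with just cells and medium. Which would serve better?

One option changes where the solid first grows, and my whole experiment depends on a separation by size afterwards. Wherever existing particles take up new material, their number helps set their final size. Many small ones can form a tight layer that holds back even what was meant to pass.

The crude precipitate would act as seed, and the cells are what I need to get through. It is tempting as protection, because it suppresses the peak in dissolved product and helps respiration recover. Yet the initial respiratory drop happens anyway, titer doesn't improve, and this broth becomes prone to clogging. That is a thinly supported observation, with small particles only a possible explanation. Still, cells stranded above a blocked filter could make reuse look impractical when the fault lay in my start-up.

I'll take just cells and medium, so that the product supersaturates and nucleates unaided. With ferulic acid at about 5 mM/h for an OD600 of 50–75, I'll accept a peak of 1.4–2 mM and a rough halving of respiration, which should pass within five hours. Then I'll filter straight after harvest and set the cell-bearing filtrate aside before any acid wash of the cake.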